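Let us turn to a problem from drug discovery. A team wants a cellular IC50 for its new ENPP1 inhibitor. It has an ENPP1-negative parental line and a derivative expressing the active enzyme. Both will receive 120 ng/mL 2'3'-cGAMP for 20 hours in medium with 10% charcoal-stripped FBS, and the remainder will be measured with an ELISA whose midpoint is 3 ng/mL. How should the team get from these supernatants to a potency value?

Begin by asking what the parental wells will contain. You may say almost nothing, because bovine serum carries ENPP1 and charcoal leaves most protein behind. But keeping bulk protein does not mean keeping every enzyme active. Stripped FBS can lack the ability to hydrolyze cGAMP. Expect the parental wells to stay near 120 ng/mL, with or without drug.

This matters for potency. Those wells show what full protection looks like, and the loss you are inhibiting in the other line belongs to its own enzyme. If you plan for heavy background destruction and load samples nearly neat, you will overrun the ELISA and lose that reference.

First, wash off the growth medium, since ordinary serum would bring in a second source of enzyme. Put both lines into the assay medium, and fill some wells with medium alone.

Second, add the inhibitor series and vehicle controls. Wait 30 minutes, add cGAMP, sample immediately, and sample again at 20 hours. Do not add another inhibitor as a preservative during incubation, because it would block your target.

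Third, divide the expected concentration by the assay midpoint. Here, 120 over 3 gives 1:40 for the starting, parental, cell-free and fully inhibited samples. Run the remaining wells at 1:40 and also at something like 1:4.

Fourth, calculate recovery as final over initial concentration. Cell-dependent loss is one minus the ratio of recovery with cells to recovery without them.

Finally, fit that loss against log inhibitor concentration. The concentration halfway between the plateaus is your apparent IC50 for this cell density and incubation time.

I should add that the stability evidence covers just one commercial serum, and the reason for it is unknown. Your cell-free wells test your own lot. If their recovery is well short of complete, try another lot before quoting a potency.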